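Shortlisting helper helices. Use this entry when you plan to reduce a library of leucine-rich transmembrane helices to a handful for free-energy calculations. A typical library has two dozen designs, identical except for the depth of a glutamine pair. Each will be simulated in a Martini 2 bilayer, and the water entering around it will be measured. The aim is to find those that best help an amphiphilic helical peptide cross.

1. Favor deep pairs. The crossing barrier generally falls as the pair approaches the midplane, whereas water entry peaks at intermediate depth, so a water cutoff can remove your best helix.

2. Run each helix alone in the bilayer for 1 μs, including a fully hydrophobic reference. Use replicas, since water counts may be only a few percent apart.

3. Average the tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane. Fewer beads mean more depletion. Central residues owe a considerable part of their benefit to clearing these tails, which they do without admitting extra water.

4. Average the water beads within 2.5 nm laterally and 2.0 nm of the midplane, so that you have both rankings.

5. Compare central, intermediate and near-terminal designs with the reference. Labs have had mixed results with the depth trend, so confirm it in your library.

6. If the rankings conflict or noise obscures them, compute crossing barriers for the central and wettest designs. Keep both on the shortlist until those barriers are in.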